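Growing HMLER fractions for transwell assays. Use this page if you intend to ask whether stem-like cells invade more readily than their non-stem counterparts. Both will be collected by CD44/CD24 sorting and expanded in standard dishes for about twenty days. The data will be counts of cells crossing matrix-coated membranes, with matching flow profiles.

1. Collect fractions above 99.5% purity and document them, to give yourself a clean reference.
2. Make complete medium your default, because it maintains both phenotypes for about a month. Combine DMEM:F12 (1:1), 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and penicillin/streptomycin. Mammosphere medium, despite its reputation, spoils attached cultures. Within two weeks the stem-like dish contains epithelial cells and the non-stem cells die.
3. Before scaling up, run both fractions attached for 14 days in every medium under consideration. The supporting work is limited, and outcomes vary between laboratories.
4. Judge viability, morphology and markers against your reference. Stem-like cells should remain mesenchymal and CD24-low, and non-stem cells epithelial and CD24-high.
5. Verify markers against parental cells when loading inserts, since invasion counts cannot reveal identity. If stem-like dishes show epithelial islands or rising CD24, review the medium before booking another sort.
6. Proceed in complete medium once it passes. If nothing passes, load inserts shortly after sorting.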